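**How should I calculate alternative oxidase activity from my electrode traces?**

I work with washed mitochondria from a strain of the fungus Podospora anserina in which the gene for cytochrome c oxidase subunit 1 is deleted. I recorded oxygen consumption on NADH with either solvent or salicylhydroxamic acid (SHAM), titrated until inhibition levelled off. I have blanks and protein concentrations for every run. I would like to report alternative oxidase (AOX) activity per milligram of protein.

Most people would start by subtracting the SHAM rate from the solvent rate, and for your preparation that is right.

The time to distrust that calculation is when you have intact animals with both AOX and a working cytochrome pathway. There, SHAM or cyanide alone can push oxygen consumption up, and stress can remove or reverse the effect. Labs differ on this, so anyone with such animals should test each drug separately and judge AOX by what SHAM takes away in the presence of cyanide.

Your deletion leaves no functional cytochrome c oxidase. The route that cyanide would block is already closed, and electrons cannot shift into it when you add SHAM. Washed mitochondria also have no whole-animal response, and your titration shows inhibition reaching a plateau.

Correct both rates for their blanks, then calculate:

AOX activity = [rate(solvent) − rate(SHAM)] / mg protein

Use the lowest SHAM concentration on the plateau. Describe the result as SHAM-sensitive activity on NADH under your assay conditions, and give the residual rate beside it.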